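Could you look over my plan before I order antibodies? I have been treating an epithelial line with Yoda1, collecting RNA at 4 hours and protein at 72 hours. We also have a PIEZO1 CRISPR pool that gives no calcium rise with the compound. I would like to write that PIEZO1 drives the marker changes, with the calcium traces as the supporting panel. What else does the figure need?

It needs the markers themselves measured in the knockout. Your traces cover minutes, and three days may let Yoda1 act by other routes. Its slow effects often vanish with PIEZO1 loss, but a protein change can partly survive even when early transcripts are blunted. Labs disagree, so find out what your line does.

Treat knockout and scrambled-guide cells together at several doses, each with time-matched vehicle, in at least three independent experiments. Compare their baselines. Genotype the pool, keep passages low, and recheck calcium at each passage up to your top dose. Make sure ATP still raises calcium and EGF still induces the markers.

Most importantly, calculate a retained fraction for every transcript and protein:

R = log(treated/vehicle in knockout) / log(treated/vehicle in control).

Zero means full dependence, and one means none. Give confidence intervals, test the genotype-by-treatment interaction matched by experiment, and confirm with siRNA.

Build your claim on strong control responses with low R. If something persists, test validated null clones before calling it off-target, since your pool may contain functional cells.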